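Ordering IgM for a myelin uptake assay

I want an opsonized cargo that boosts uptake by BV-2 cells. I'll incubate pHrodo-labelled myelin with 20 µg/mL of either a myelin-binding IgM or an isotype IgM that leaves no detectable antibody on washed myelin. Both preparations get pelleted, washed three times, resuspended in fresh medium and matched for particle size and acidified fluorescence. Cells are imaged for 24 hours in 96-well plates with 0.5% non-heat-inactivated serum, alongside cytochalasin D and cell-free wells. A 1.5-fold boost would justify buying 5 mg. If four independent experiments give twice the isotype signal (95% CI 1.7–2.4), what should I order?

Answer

Before spending the money, ask whether anything could double that signal without giving you cargo that the cells take up better. With IgM, agglutination is the natural suspect, because a pentamer can crosslink myelin into clumps that settle faster and deliver more dye per bite. You have matched particle size and acidified fluorescence, though, which deals with both clumping and unequal brightness. Your cell-free and cytochalasin D wells will also show whether the signal needs cells and actin-dependent engulfment.

Someone may object that the isotype washes away, leaving you comparing coated myelin with essentially bare myelin. For a claim about a particular receptor, that would leave questions open. For your purpose it is the right comparison, since coating the particle is exactly the benefit you are paying for. Three washes and fresh medium also make it unlikely that free antibody, preservative or a soluble contaminant is driving the difference.

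The serum is the more interesting point. IgM does not engage the ordinary IgG Fc receptors, and may instead work by fixing complement for uptake through CR3. At 0.5%, complement could be scarce, which would have been a reasonable explanation for seeing no boost. But your scenario is a reproducible doubling in that very medium. Whether the complement comes from the serum or the BV-2 cells, or another route is responsible, the preparation works under the conditions in which you intend to use it. Identifying the route would not change the purchase.

As for the size of the effect, four independent experiments put the lower confidence limit at 1.7, above the 1.5 threshold you set in advance. Even the pessimistic end of your estimate justifies the expense, and a fifth run would be very unlikely to reverse that.

Given those numbers, I would be quite sure of the choice. Order the 5 mg of the same myelin-binding IgM and keep using it at 20 µg/mL in the assay as you describe it.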